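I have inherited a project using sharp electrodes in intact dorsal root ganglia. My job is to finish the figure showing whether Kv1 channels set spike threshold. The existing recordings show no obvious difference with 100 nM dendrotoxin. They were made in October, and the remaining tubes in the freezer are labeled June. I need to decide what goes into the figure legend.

I cannot write "no contribution" yet, because frozen dendrotoxin may fade within weeks. The four-week guideline is weakly supported, so I will test directly whether leftovers, delivered through this rig, increase spontaneous inhibitory currents in Purkinje cells. If they fail, or I cannot test them, I will repeat with fresh, verified toxin. Even working toxin might lower threshold by just 1.5 to 4 mV, which depolarization could hide, so I will use steady current to match the voltage between spikes across conditions. For now, my legend says "inconclusive."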